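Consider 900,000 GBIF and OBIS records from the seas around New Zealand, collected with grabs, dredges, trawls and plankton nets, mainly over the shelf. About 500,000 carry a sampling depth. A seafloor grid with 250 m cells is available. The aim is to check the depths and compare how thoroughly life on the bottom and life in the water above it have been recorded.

Start with a sample taken at height h above a seabed of true depth B. Its reported depth is B − h + e, where e is recording error. The grid gives B + g, where g combines mapping error, cell averaging and misplaced coordinates. With depths positive downward, subtraction gives

d = sampling depth − grid depth = (e − g) − h.

High in the water, h dominates and d is negative. On the bottom, h is zero, so error alone decides the sign. Deleting whenever d > 0 can therefore remove valid samples. The errors need not be symmetric, and every species in a haul shares them.

This mechanism is plausible but untested, and it does not fix the size of the loss. For planning, allow about half the records with depths, here 250,000, concentrated on the shelf, with only around a twentieth of the survivors benthic. Outcomes vary among labs, so test a random sample first.

The procedure follows from this.

1. Small errors seldom move a record between broad zones. Split at 500 m and exclude records reported deeper but situated on the shallow side. Expect far less than one percent. Report this apart from the pixel result, since it cannot see errors within zones.
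2. Zoning needs only coordinates. Flag records without depth and keep them for coverage and richness.
3. Because d is noisy, choose a tolerance t from reported depth accuracy. Assign d < −t to planktonic, |d| ≤ t to benthic, and d > t to below the seafloor. Store that last group but omit it from the habitat comparison. Count coastal points lacking a cell separately.
4. Because errors are shared, map the failures and group them by source, station, decade and zone. Small d suggests resolution effects, whereas large or constant d suggests metadata faults.
5. Because g is poorly known, report counts across several tolerances without presuming that most records will return.
6. Because d reflects position rather than ecology, see where known seabed taxa fall before interpreting benthic gaps.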